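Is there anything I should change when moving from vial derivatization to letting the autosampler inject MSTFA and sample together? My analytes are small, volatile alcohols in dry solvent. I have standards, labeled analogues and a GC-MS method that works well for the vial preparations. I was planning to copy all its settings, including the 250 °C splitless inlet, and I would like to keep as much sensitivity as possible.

A co-injected alcohol can react only while reagent is still with it, and MSTFA boils near 130 °C. Your vial samples arrived already converted, but now a 250 °C liner will probably clear the reagent too soon. Start at 100 °C instead, with 60 seconds splitless.

That advice rests mainly on chloropropanols, and not every lab finds the same, so test it. Run about four injections at each of several temperatures above and below 100 °C. Divide the absolute areas by those of a standard cooked with an equal volume of MSTFA for an hour at 70 °C, septum intact, correcting for amounts injected. Pick the setting where your most difficult alcohol has the best yield and repeatability. Internal standard ratios would conceal the differences.

Plan on losing over half your signal even so. If your hardware allows, starting at 60 °C and climbing at 2 °C/s to 250 °C, splitless for 120 seconds, can recover some of it. Correct for the remainder by adding the analogues before extraction and co-injecting your calibrants too.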